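Serine in non-growing yeast picks up carbon-13 within hours when labelled formate is the only fuel. Days later it can carry less label, despite regular top-ups, probably because starving cells recycle their unlabelled reserves. More generally, continued supply doesn't ensure continued accumulation in any pool that turns over.

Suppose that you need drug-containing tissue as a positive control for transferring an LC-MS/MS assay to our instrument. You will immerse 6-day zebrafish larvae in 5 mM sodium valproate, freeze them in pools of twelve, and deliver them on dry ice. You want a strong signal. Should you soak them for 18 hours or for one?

Choosing the longer soak relies on a living pool keeping what it gains, although intake and removal can both shift with time. Your bath is the counterpart of the formate top-ups, and internal valproate of the label. You could wait all night for a weaker control. Starvation needn't be the reason here, where metabolism is suspected but unconfirmed.

We suggest one hour. Larvae in a constant bath can hold about 2.5% of its valproate concentration then, but only 0.8% at 18 hours, no more than after five minutes. Experience differs between laboratories, so send trial pools from all three times before making the batch. We will calibrate for 0.1–10% of the bath. With uptake this low, clinging medium can rival the true signal, so wash for 15 seconds in 1% bovine serum albumin and add a pool that was only dipped and washed.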